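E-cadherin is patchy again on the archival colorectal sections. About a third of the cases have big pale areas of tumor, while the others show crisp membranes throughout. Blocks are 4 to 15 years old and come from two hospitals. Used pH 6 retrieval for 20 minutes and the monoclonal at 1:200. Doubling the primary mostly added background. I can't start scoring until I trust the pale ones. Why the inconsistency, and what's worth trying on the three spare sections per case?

Uneven fixation is the likeliest cause, especially with resections from two hospitals. Delayed or incomplete fixation damages the antigen, while prolonged fixation masks it beyond what mild retrieval recovers. More primary fixes neither. Patchy reagent coverage and real loss are the other candidates, although real loss in colorectal cancer usually follows budding or poorly differentiated tumor.

Start with the slides you have. Normal epithelium beside or within a pale area should show crisp membranes, and if it is also pale, the problem is technical. A strong rim with a pale center suggests poor fixative penetration, while sharp borders ignoring the histology suggest bubbles, drying or residual wax. Also sort the failures by hospital, block age and cutting date, since stored sections lose antigenicity faster than blocks.

Use one spare from each of four pale cases and two good ones to try Tris-EDTA at pH 9 for 20 minutes, back at 1:200. Dewax in fresh xylene, cool for 20 minutes in the buffer and keep the tissue fully covered throughout. Bake for an hour at 60°C beforehand, because alkaline retrieval can lift sections. If membranes return, restain the whole cohort that way so scores are comparable.

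If the same areas stay pale, use the second section for beta-catenin. Crisp membranous staining there suggests an E-cadherin assay problem, while membrane loss with well-stained adjacent normal cells supports a real change. Weakness in everything, including vessels, points to tissue damage. Save the third for another E-cadherin clone or your final protocol.

Retrieval cannot rescue badly fixed tissue, so request another block or the diagnostic biopsy for stubborn cases. Score pale tumor as reduced only where nearby internal controls work, and record the rest as not evaluable.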